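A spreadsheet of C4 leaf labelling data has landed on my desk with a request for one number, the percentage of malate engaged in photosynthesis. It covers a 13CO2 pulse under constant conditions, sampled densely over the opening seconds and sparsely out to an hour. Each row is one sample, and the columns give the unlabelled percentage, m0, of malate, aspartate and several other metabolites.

Reading off the plateau is tempting, but it only sets a maximum, since malate unrelated to photosynthesis can slowly acquire label too. Aspartate is nearly all active and shares malate's source, so it should keep time with the pool I want.

I'll regress malate m0 on aspartate m0 using the individual rows from 0–20 s, then report 100 minus the intercept. That extrapolates to complete aspartate labelling before slower malate contributes much.

Support for this is uneven across labs, so I'll work out both numbers. They could differ twofold or more, or hardly at all.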